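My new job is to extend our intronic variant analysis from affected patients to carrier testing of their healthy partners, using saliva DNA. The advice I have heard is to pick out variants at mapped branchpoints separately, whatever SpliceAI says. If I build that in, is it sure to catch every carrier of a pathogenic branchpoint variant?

No, but it catches most. Overlap recovers more than four fifths of known pathogenic human variants attributed to branchpoints, whereas SpliceAI 0.5 or CADD 20 keeps only about a tenth. The known ones it misses create an AG between branchpoint and acceptor. I cannot clear a partner on a SpliceAI zero, since severe missplicing occurs at that score too. I will run BPHunter ahead of score filtering, keep hits scoring at least 3, and put whole-motif deletions and changes at the branchpoint or two bases upstream first. The best will go to exon trapping against controls.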